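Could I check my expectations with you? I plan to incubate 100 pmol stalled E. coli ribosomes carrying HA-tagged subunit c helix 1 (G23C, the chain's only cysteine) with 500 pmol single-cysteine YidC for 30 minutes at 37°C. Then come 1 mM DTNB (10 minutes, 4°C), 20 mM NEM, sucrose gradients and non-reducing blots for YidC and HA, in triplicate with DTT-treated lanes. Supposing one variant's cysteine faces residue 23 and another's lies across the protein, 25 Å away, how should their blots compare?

Let's draw the chemistry. DTNB activates one thiol, and a second thiol attacks it to form a disulfide. The method was built around proteins with single, reactive cysteines held close together, so we need to ask whether our complex offers that. The stalled chain holds helix 1 at YidC, and we allow binding before adding oxidant. Thiols react more slowly in a hydrophobic setting, and excess DTNB can cap both partners, but a neighbouring thiol has a high effective concentration. Those effects should limit yield without erasing the contrast.

Unlike a simple protein pair, our sample also contains ribosomal cysteines and a fivefold excess of YidC. Could they give us a false band? YidC dimers or YidC joined to a ribosomal protein could appear on the YidC blot, but neither carries HA. To fool us, a product would need both signals at the same size and would have to disappear with DTT. Since residue 23 is the chain's only cysteine, that points strongly to the intended bond. The gradient removes most free YidC, and NEM blocks thiols before denaturation can create new pairings. A cysteine-free chain would confirm the assignment.

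Could the distant site react through movement? A disulfide needs the beta carbons within roughly 4–5 Å, so bridging 25 Å requires a different binding arrangement. Ten cold minutes might trap a trace of that, but it is unlikely to rival a true contact.

So we expect the facing variant to give a clear band on both blots in the ribosome fractions, at roughly 90 kDa if the tRNA remains attached, or nearer 70 kDa if it has been lost. DTT should remove it, returning both partners to their usual positions. The distant variant should give little or none of that band, although uncrosslinked YidC may still co-sediment with the ribosomes.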